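"This protein binds itself." A prediction program can fill its top list with that guess and look excellent, because self-pairs interact much more often than other pairs. Fresh experiments will even confirm them. Yet the program may have found you almost no new partners.

Now take genes linked to disease. Against randomly chosen genes, their network connections look remarkable. Against genes doing similar jobs, the gap usually narrows, because those jobs bring characteristic connections with them. In each case, part of the winning margin comes from something we never meant to measure.

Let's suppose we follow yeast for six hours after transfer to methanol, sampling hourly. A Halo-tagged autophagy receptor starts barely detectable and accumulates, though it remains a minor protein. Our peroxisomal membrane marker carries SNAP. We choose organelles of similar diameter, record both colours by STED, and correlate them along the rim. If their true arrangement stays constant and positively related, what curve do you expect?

Ask what else changes along your horizontal axis. The amount of signal does, and a score that benefits from signal will climb with it. Late samples enjoy an advantage like the program's easy guesses or the genes' functions. Early profiles probably consist largely of chance detections, so expect low, scattered coefficients drifting upwards. You could mistake that for progressive recruitment.

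We can separate self-pairs afterwards, but we cannot recover molecules we never detected. Seeing a scarce receptor in STED doesn't mean you can correlate its profile. So give Halo, which labels more densely than SNAP, to the membrane marker, and reserve STED for it. Fuse the receptor to GFP and record it confocally. Try the earliest time point first, since the benefit needs confirming there. Then sample along the STED contour, and plot receptor intensity beside the correlation at every hour.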